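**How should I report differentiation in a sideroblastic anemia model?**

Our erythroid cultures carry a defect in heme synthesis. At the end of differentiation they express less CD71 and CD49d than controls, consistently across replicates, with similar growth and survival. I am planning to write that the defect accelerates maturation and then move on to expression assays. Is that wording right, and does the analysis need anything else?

Your cells could be less mature than the controls. Under heme deficiency and iron loading, both markers can fall without the cells advancing. CD49d looks like an independent check because it is not a classical iron-regulated protein, but one perturbation can move both. Replicates repeat that bias, and normal growth will not reveal it.

1. Let morphology set the direction. This matters most. Stain cytospins with May-Grünwald-Giemsa, hide the labels, and compare the proportions of proerythroblasts and basophilic, polychromatic and orthochromatic erythroblasts. Favor nuclear condensation and size, since heme shortage alters cytoplasmic color.

2. Assess iron with Prussian blue and a labile iron probe, in medium with and without added iron, such as 100 µM sodium ferrous citrate. A ring sideroblast has at least five granules around at least one-third of the nuclear circumference. Unchanged transferrin receptor mRNA does not rule out loading.

3. Bypass the defect and stage again. If it lies in ALAS2, include 1 mM 5-aminolevulinic acid during differentiation. More heme, more mature forms and fewer rings support a maturation defect caused by lack of heme. Heme and globin alone cannot give you the stage, because the defect lowers them anyway.

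4. If your cells lag, control expression assays with an earlier harvest instead of sorting on these markers. Try day 4.5 controls against day 6 mutants, confirming that the controls look no more mature. A deficit that persists is unlikely to reflect delay alone. Do this for every assay.

For now, write: "CD71 and CD49d were reduced, although they may not reflect stage when heme and iron metabolism are disturbed." Claim impaired maturation only if your slides show it, and report any disagreement. "Accelerates" requires a time course.

The evidence for reversal comes from one cell line, iron's causal role is unproven, and there is no correction factor. Morphology is imperfect too. The markers remain useful in unperturbed cells and wherever you have validated them against slides.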